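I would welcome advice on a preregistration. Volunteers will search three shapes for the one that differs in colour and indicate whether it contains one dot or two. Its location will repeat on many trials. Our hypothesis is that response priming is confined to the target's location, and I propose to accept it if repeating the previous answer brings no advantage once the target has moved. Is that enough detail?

That criterion would accept your hypothesis wrongly. In this task, the latest answer gives virtually no advantage at a new location, but earlier answers give some.

Register the switch-minus-repeat difference at changed locations for lags 2 to 8 combined as well as lag 1, with group confidence intervals. Also model every trial, letting each answer leave a fading shift in location-specific starting points. Compare AIC for shifts that weaken with distance, reach everywhere equally, or stay local. Expect the first to win clearly, and preregister that three-way comparison as your test.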